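At a glance, I would take falling fluorescence in a tissue matrix to mean that no fluorescent crosslinks were forming. But the crosslinking reagents, peroxidase and peroxide, dim the matrix's own glow, possibly by oxidising it, and a peroxide-free control misses this. An additive can change the background as well as the target.

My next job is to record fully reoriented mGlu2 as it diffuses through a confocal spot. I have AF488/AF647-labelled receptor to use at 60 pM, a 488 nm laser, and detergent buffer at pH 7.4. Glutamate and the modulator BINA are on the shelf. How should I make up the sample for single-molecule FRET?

Whatever I add to drive the change will be illuminated along with the protein, and its optical effects will be credited to my labels. BINA is my equivalent of the crosslinking reagents, though it acts in the opposite direction. At 488 nm it adds background, probably fluorescence. Too much would hide single-molecule bursts, and stray donor counts would make FRET read low.

A matched control alone won't suffice, because subtraction cannot find hidden bursts. I'll use 1 µM BINA instead of the 10 µM that suits green-excited donors, together with 10 mM glutamate. This is a working value from one setup, but it preserves both visible bursts and full reorientation. Before adding receptor, I'll check that the mixture counts well below my burst-search threshold.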